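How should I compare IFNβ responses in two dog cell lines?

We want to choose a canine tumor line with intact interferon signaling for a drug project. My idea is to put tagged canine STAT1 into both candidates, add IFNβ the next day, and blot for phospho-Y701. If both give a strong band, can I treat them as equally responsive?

A phospho-Y701 band from transfected STAT1 does not always reflect interferon signaling. Overexpression can produce it in untreated cells, even ones lacking the receptor subunit IFNAR1, so a defective line could look healthy. The evidence goes no further than unquantified blots in one mouse fibroblast system, and STAT1-GFP behaves properly in human U3A and Huh-7 replicon cells. Your lines may well be fine.

Still, the better test is to leave them untransfected, give each an hour with or without IFNβ, and blot endogenous phospho-Y701 and total STAT1. Should you need the tag, first require a faint resting band and obvious induction in canine cells known to respond.

Why would a construct be phosphorylated at rest in one system and quiet in another? Nobody has established that. Overexpression can cause the band, but cell type, tag and dose won't tell you in advance whether it will.

Provided your antibodies recognize the dog protein, skip the transfection and choose the line by its endogenous response.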